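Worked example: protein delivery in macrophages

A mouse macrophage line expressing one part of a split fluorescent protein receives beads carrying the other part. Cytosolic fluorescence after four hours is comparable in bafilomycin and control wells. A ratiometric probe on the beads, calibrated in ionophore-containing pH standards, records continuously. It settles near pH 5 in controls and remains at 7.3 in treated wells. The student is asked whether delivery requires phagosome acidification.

Such data arise when cargo crosses the phagosomal membrane while the proton pump is inhibited. Where inhibition is partial, lingering acidity may drive that crossing, and a weak base provides a necessary second test. Here the calibrated record shows a neutral lumen for all four hours, so the straightforward interpretation stands.

Subtract background, express treated fluorescence relative to control with its uncertainty, and conclude that acidification is not required, within the assay's resolution. Published experience with bafilomycin is uneven, so confirm neutrality in the same way when working with your own cells.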